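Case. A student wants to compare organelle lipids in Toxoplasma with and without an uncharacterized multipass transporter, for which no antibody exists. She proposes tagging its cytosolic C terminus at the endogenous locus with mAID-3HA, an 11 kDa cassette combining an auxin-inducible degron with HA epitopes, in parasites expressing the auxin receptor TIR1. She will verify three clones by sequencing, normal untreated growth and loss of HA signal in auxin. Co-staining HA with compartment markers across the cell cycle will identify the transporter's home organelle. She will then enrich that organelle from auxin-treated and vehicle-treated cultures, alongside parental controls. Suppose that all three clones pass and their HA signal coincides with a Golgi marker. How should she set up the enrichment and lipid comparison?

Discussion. The enrichment depends on the Golgi being this transporter's home, so I want to see what actually supports that. Could the staining be background? Its loss in auxin argues against it. Could it be newly made protein in transit? That should show a later destination somewhere in the cell cycle. A clonal accident is unlikely three times over. Auxin might itself alter lipids, but treating the parental TIR1 line will reveal that.

That leaves the cassette. Besides reporting and degrading the protein, it adds 11 kDa to a cytosolic tail and removes the native free end. I know from general cell biology that coat proteins read sorting signals on such tails, and that some, including dilysine signals for retrieval to the ER, work only at the extreme terminus. An ER resident with that signal blocked could accumulate in the Golgi, as could a protein unable to reach a later compartment.

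Would her checks notice? All three clones carry the same fusion, so they would agree on the wrong address. Sequencing and degradation would look perfect. Normal growth is some comfort, but the transporter might be dispensable in culture, or a faint, correctly placed fraction might suffice. The parental line has no HA to stain. Nothing shows her where the untagged protein lives.

Misrouting is only a risk, and I cannot say it is more likely than not. But it could have her purify the wrong organelle, and even find a real lipid change there, caused by removing a transporter that her tag had put there. One more line costs little beside that.

So she should hold off on the Golgi enrichment and first localize an endogenous version with a small, different epitope in a poorly conserved loop, leaving both termini native. If that also sits in the Golgi, she can enrich Golgi from degron and parental parasites, each with auxin and vehicle, as proposed. If it sits elsewhere, the Golgi assignment is unsafe, and she should reposition the degron and settle the location before collecting lipids.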